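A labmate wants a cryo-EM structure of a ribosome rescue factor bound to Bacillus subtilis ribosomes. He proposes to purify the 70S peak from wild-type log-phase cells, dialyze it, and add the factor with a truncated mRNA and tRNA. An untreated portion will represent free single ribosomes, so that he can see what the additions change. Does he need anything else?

He needs to look at the untreated portion before giving it that role. B. subtilis makes long-form hibernation promoting factor (HPF), as does Lactococcus lactis. In one strain of the latter, dialyzed 70S material from growing cells shows plentiful 100S dimers on grids. That does not establish the same behavior in Bacillus, but it is a reason to check, since he might otherwise credit existing pairs to his additions.

He should freeze some dialyzed, untreated sample and tally a few hundred ribosomes where the particles are well spread. Only pairs linked 30S to 30S count as dimers, and 2D class averages should confirm the link.

If few turn up, he can keep the control and state their frequency. If many do, he needs another control, and ribosomes from an hpf deletion strain are the first candidate. The original batch could then be considered as a source of particles for any work on dimer structure.

I would approve the plan with this grid scheduled before he uses any of his purified rescue factor.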